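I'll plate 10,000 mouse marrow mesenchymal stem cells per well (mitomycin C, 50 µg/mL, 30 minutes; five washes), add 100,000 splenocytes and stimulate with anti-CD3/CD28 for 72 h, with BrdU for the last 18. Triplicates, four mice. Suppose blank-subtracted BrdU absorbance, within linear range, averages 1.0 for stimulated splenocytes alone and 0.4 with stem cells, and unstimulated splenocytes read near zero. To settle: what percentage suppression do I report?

BrdU absorbance reflects DNA synthesis by every cell in the well during the last 18 hours. Mitomycin C crosslinks the stem cells' DNA, stopping replication while leaving them able to suppress, and five washes remove free drug before the splenocytes arrive. Unstimulated splenocytes read near zero, so the 1.0 represents the response to anti-CD3/CD28.

Could stem cells escaping arrest supply part of the 0.4? A substantial fraction would have to keep cycling, which is unlikely after 50 µg/mL for 30 minutes, an ample treatment whose effect outlasts a three-day assay. They also start outnumbered ten to one and divide much more slowly than activated T cells even when untreated. Any residual incorporation should be small, and would only make suppression look slightly weaker.

Suppression is therefore (1.0 − 0.4)/1.0 × 100 = **60%**. Average the triplicates, calculate suppression for each mouse against its own stimulated control, and report the mean and standard deviation with n = 4, at a stem cell to splenocyte ratio of 1:10.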